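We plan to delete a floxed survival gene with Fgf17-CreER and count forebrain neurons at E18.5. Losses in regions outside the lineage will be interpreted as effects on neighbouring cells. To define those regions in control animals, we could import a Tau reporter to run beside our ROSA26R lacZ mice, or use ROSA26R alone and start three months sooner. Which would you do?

Your interpretation depends on a boundary drawn where a proxy signal stops. A proxy can be silent where the event it stands for has occurred, so the true boundary may lie further out. Here, a neuron could have lost your gene while showing no lacZ. You would place it outside the lineage, and take its death as evidence of signalling between cells when it simply needed the gene itself.

I would import the mice, because lack of ROSA26R stain doesn't put a region outside the lineage. The reporter covers most adult forebrain neurons when the driver is suitable, but Fgf17-CreER is one of two lineages in which it seems to leave some neurons unmarked, even at E18.5. The reason is unknown and the evidence only qualitative. As labs don't agree on its completeness, see how it behaves in your hands.

While you wait, settle recombination. Remove any neomycin cassette from the driver, and compare pulses on neighbouring days to confirm that you catch the progenitors before they make these neurons. Then cross the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, using the regimen planned for the knockout, and compare equivalent sections at E18.5. Rely on ROSA26R for progenitors, which Tau won't show, and treat any region with cell bodies labeled by either as containing lineage cells.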